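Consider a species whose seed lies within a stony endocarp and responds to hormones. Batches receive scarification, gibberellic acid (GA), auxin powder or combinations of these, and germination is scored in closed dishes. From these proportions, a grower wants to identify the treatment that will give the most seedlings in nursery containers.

Each count arises as y ~ Binomial(n, p), where n seeds each succeed with probability p. That probability depends on hormone uptake and survival.

A dish keeps GA beside the endocarp, so scarification may add little. Irrigated soil leaches GA, so scarification may become essential. Likewise, powder might encourage mold under constant wetness but not where soil dries. These mechanisms are unproven, and evidence of reversal is narrow, but the model must allow for it:

logit(p) = baseline + treatment + setting + treatment × setting.

Dish counts alone contain no information about the last term. Adopting their winner assumes that this term leaves the ranking intact, yet it can put a losing combination first and reduce GA alone to the untreated level.

It follows that components must be retained until tested in production containers. Sow roughly 70 seeds each for untreated, every single treatment, scarification plus GA, and the full combination. Apply scarification, GA and powder in that order, and water normally. Since emergence lags germination, count for at least two months. Fit the model and choose by live seedlings per seed sown in containers.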